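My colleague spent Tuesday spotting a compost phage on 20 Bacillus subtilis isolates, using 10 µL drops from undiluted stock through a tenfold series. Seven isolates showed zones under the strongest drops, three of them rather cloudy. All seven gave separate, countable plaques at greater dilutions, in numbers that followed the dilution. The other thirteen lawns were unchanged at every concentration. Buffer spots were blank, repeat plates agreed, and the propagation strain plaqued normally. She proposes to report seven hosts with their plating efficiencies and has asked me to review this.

A visible plaque requires repeated rounds of infection, so plaques demonstrate replication, whereas a zone under concentrated phage may or may not involve it. This matters when an isolate shows a zone but no individual plaques on dilution. Its status then stays open until a titre change has been measured in broth. Here, every isolate with a zone also gave countable plaques, including the three cloudy ones. Replication is already demonstrated, and she should go ahead as proposed.

1. Record the seven isolates as "plaques" and the thirteen as "no effect". Cloudiness can be noted as a description, without changing the score.
2. For each of the seven, choose a dilution with well-separated plaques and average the replicate counts. Crowded spots give underestimates because plaques merge.
3. Calculate the titre in plaque-forming units per mL as mean count / (0.01 mL × dilution), writing the dilution as a fraction of the original stock.
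4. Calculate the titre of the same stock on the propagation strain in the same way, using plates from the same session.
5. Divide the titre on each isolate by the titre on the propagation strain to obtain its efficiency of plating. Give the spread between replicates. An isolate with a low value still counts as a host.
6. List the thirteen as showing no effect at the highest titre applied, and calculate no efficiency for them. State the medium, temperature and incubation time, since the result describes this assay under those conditions.

Her report can read: "The phage formed plaques on 7 of 20 isolates. The remaining 13 showed no visible effect at any concentration tested." The plates in hand support that statement, and no further experiment is needed before she submits it.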